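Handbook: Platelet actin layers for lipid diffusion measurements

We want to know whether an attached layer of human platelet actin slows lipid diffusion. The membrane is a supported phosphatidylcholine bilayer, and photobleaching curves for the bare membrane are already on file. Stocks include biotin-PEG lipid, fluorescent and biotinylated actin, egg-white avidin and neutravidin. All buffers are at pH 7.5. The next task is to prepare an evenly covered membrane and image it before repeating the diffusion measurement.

1. Choose the linker and loading salt together, because this largely decides coverage. With avidin, use 50 mM KCl. Positive avidin draws negative actin close enough for biotin to bind, so adding salt to prevent sticking can leave the membrane nearly bare. Neutravidin works at either 50 mM or 1 M. If you substitute native streptavidin, use 0.5–1 M to screen its repulsion of actin.

2. Form a bilayer with about 0.1 mol% biotin-PEG lipid, saturate it with linker and rinse. Leftover free linker would crosslink filaments in solution.

3. Prepare filaments with one monomer in six biotinylated to provide many anchors. Stabilise them with phalloidin so that they survive dilution.

4. Add filaments to roughly 10–100 nM actin in the chamber, since concentrated additions deposit tangles. Use a cut tip to limit shearing.

5. Allow about ten minutes for capture, and repeat until density plateaus. Expect two to five additions.

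6. Remove free filaments with five to ten chamber volumes of buffer. Keep the loading salt concentration so that attachment conditions stay constant.

7. Inspect in both TIRF and widefield. Stationary TIRF lines are fully attached, but dots may be waving filaments held at one point. Hovering over a dense layer means saturation. If filaments hover over open membrane, lower the salt for avidin or raise it for streptavidin before adding more.

8. Run a parallel chamber with biotin-blocked linker, because charge alone might hold a dense layer. If it retains many filaments, change to neutravidin.

9. Confirm retention in the photobleaching buffer, since attachment to avidin can respond to salt changes.

These pairings come from largely qualitative imaging, mainly at 50 mM and 1 M, without specificity controls. Check them for platelet actin by comparing coverage and blocked controls across a short salt series. Do the same for intermediate salt, another pH or charged lipids.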